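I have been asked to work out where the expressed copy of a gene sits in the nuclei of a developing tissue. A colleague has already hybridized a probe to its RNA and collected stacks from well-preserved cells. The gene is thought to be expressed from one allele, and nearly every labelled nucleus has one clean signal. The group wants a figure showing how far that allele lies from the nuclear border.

The natural first move is to find each signal's centre and measure to the border. That would tell me where the RNA is. To call it the allele, I need evidence that the two coincide, because RNA can pile up elsewhere and look just as clean. The evidence for this comes from very little material, and being coding or noncoding will not settle it, so I must check this transcript in this tissue.

I will detect the RNA in undenatured cells with a biotinylated probe and tyramide, alongside an RNase control. Then I will permeabilize again, denature, and hybridize a DNA probe in a different colour. For nuclei with both alleles visible, I will compute d = √(Δx² + Δy² + Δz²) between the RNA and the nearest allele. With z-steps near 0.3 µm, about 1 µm is a sensible cutoff, which a transcript known to stay at its locus should meet.

If my signals consistently qualify, the figure will use the neighbouring DNA coordinates. If many do not, I cannot simply assign them to the closest allele, which may not have made them. Unless I find a validated substitute tag, the legend will say that RNA foci were measured and allele position is undetermined.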